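Why would a fracture calculator underrate some patients who answer it truthfully? Canadian FRAX asks only whether a previous fracture occurred. An old, clinically diagnosed spinal fracture thus counts the same as a wrist fracture, and its extra risk disappears until the histories are separated. A shared category flattens real differences.

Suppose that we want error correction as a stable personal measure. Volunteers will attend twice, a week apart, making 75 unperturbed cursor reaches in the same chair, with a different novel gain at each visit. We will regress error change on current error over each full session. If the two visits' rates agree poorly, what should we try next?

The analysis treats all observations as one kind. When they are not, the answer shifts with their mix. Here "a trial" is the overbroad category, covering both learning the gain and correcting one's own variability. The big, one-sided errors of learning lower the rate, by an amount that depends on that day's first guess. We might discard a usable measure as unreliable.

Before collecting more data, re-estimate from steady-state trials alone. For every session, find the robust mean of the last ten errors and its 95% confidence interval. Lengthen the window toward the first trial, refitting at each addition, and retain the one with the smallest interval. Check that its errors lie flat around zero, repeat the regression there robustly, and compare visits again. Agreement should improve if acquisition caused the trouble.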